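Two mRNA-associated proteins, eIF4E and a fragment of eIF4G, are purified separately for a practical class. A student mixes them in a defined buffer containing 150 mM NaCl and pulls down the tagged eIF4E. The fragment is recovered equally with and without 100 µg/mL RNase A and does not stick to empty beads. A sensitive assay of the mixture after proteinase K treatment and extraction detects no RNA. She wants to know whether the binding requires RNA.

Question 1. What would a hasty verdict of "inconclusive because of hidden RNA" get wrong?

It would invoke RNA that this sample does not contain. The proteins were purified, and no RNA was found even after the protein that might have concealed it had been digested away. There is no bridge here to protect.

Question 2. When would an unchanged band deserve that suspicion?

It would in a cell lysate or another preparation containing messenger ribonucleoprotein particles. These can resist RNase A at 150 mM NaCl, apparently through tight packing, so RNA-linked proteins stay together. One would then also digest at 450 and 600 mM, include an untreated sample at each concentration, and look for release that requires the enzyme. Her defined mixture gives no reason for that extra work.

Question 3. How should she finish the analysis?

She should calculate fragment/bait for each lane, divide the RNase value by the untreated value, and confirm it in independent repeats. With a ratio near one and clean bead controls, she can report that the proteins bind without RNA under these conditions.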